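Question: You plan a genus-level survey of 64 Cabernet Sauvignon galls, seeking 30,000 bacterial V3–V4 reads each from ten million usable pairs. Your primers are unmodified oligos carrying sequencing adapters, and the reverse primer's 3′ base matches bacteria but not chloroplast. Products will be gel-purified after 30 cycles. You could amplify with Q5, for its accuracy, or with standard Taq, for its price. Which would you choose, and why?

Model answer: The method uses an imperfection as a filter, and the two options differ in whether they mend imperfections. Wherever that is so, the more accurate tool can be the less selective, because it removes the feature that holds the unwanted material back.

The filter here is the unpaired 3′ base, which hinders extension on chloroplast DNA. Q5 can excise it and extend the remaining, fully paired primer. Chloroplast could then reclaim 80–90% of reads, with mitochondria taking much of the rest, and the survey would miss its depth. Taq makes more copying errors, but scattered substitutions seldom change a genus assignment.

I would therefore choose Taq, which lacks proofreading and leaves the mismatch intact. Q5 would be appropriate if the primer were remade with a phosphorothioate bond between its last two bases. Laboratories' results are mixed, and a proofreading mix can sometimes suppress chloroplast without known protection, but that is unexplained and unsafe to assume.

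I would check the choice by sequencing several extracts with standard and mismatched primers. Only after seeing chloroplast nearly eliminated would I provisionally expect 30–90% bacterial reads, with the remainder chiefly mitochondrial. Using 0.3 and a pooling margin of 1.5, capacity is 10,000,000 × 0.3 / (30,000 × 1.5), or about 66 galls, which accommodates all 64.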